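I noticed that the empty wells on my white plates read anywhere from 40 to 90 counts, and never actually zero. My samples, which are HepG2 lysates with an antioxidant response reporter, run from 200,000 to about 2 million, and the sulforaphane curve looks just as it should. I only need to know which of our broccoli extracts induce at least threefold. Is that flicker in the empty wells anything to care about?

No, that's normal background from the detector and a faint glow from the white plastic, and you shouldn't expect it to reach zero. Your highest blank is less than 0.05% of your lowest sample, so subtracting it would make no practical difference to a threefold cutoff.

Go ahead and compare each extract with vehicle-treated cells on the same plate, keeping sulforaphane as your positive control. Retest any that land near threefold at two or three dilutions, since a concentrated extract can be toxic enough to understate its own induction.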